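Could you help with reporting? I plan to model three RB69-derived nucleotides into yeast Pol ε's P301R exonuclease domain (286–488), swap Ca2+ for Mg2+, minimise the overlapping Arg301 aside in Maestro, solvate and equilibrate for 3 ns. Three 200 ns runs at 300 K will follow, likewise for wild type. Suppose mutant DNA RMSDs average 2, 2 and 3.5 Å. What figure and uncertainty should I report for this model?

A molecular dynamics trajectory is a series of correlated snapshots, so its thousands of frames don't count as thousands of measurements. Runs started with different random velocities are the useful replicates, and each contributes one average. DNA RMSD, calculated after fitting on the protein, measures how far the nucleotides move from the reference pose. A trinucleotide is flexible enough that one shifted terminal residue can raise it appreciably.

Your runs share a modelled starting pose, including the position of Arg301 after minimisation. Could that make their spread misleading? It would matter if you were claiming to have sampled every way the mutant binds DNA. You are describing how this particular model behaves over 200 ns, however, and side chains can readjust locally on that timescale. Stating how you built it covers the point.

Report the mutant DNA RMSD as **2.5 ± 0.9 Å (mean ± sample standard deviation, three 200 ns runs)**, and give the individual averages of 2.0, 2.0 and 3.5 Å alongside. The standard error is 0.5 Å if you prefer that, provided you label it. Keep the 3.5 Å run, since it is part of the variation you set out to measure, and show the three time traces so readers can see when it diverged. Specify the fitted atoms, reference structure and averaging window, and summarise wild type the same way.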